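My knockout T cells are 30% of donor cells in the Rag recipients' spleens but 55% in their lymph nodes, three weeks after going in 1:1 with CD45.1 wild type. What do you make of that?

My best bet is that the knockout cells are poor at the rapid, effector-type expansion that happens in Rag hosts. Fast-dividing cells lose CD62L and accumulate in spleen and tissues, while slowly dividing cells keep it and recirculate through nodes. Wild-type effectors would therefore dilute your knockouts mainly in the spleen. The knockout to wild-type ratio is about 0.43 there and 1.2 in nodes, a nearly threefold difference that deserves attention if it holds within most mice. An uneven input can't explain a difference between organs, though 55% may be no different from what you injected.

The next possibility is altered trafficking, with knockouts retained in nodes through higher CD62L or CCR7, or weaker S1PR1-dependent exit. A third is subset composition. If these are total T cell figures, a defect confined to CD4s or CD8s could look organ-specific because their proportions differ between sites. A fourth is the congenic strain. In CD45.2 Rag hosts, CD45.1 CD8s can outnumber even wild-type CD45.2 CD8s severalfold in spleen while CD4s stay even. Whether nodes share that bias is unclear.

Your existing files are the quickest test. Split CD4s from CD8s and, if you stained for them, gate by CD44 and CD62L before recalculating the ratios. If each subset has a similar ratio in both organs, but knockouts are scarce among CD62L-low cells, that favors an expansion or differentiation defect. If they are enriched in nodes even within matched subsets, trafficking becomes more likely. Add up absolute numbers too, since the spleen usually holds more donor cells and you may well have an overall deficit.

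Next time, transfer purified naive cells labeled with CellTrace Violet, measure the input mix, and harvest at days 7 and 21 with counting beads. Include a wild-type littermate versus CD45.1 group as the baseline for each subset and organ, since you need it to attribute a CD8 deficit to the gene. Keep mesenteric and peripheral nodes separate, because commensal-driven expansion is strong in the mesenteric nodes, and include blood and a tissue such as liver or colon. Fewer dye-negative knockouts at day 7 would support poor expansion, while normal division followed by loss points to survival. If both look normal, compare blood, spleen and nodes two to four hours after a fresh co-transfer to test homing directly.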